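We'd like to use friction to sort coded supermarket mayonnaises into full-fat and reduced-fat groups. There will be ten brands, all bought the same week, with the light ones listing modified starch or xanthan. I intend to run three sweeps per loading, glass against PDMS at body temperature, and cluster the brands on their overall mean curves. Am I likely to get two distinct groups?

Think about what goes into that mean: several readings, each taken on material altered by the one before. A strong signal in one component can become faint when the others are added. Pharmacology has an extreme version, in which a compound seems inert until one receptor site is blocked, probably because two opposing actions cancel.

You don't need opposition to lose your signal. Full-fat mayonnaise stands out for low friction in the opening sweep, but thickened light products can drop proportionally further and look much like it thereafter. Two thirds of your input may therefore barely distinguish the classes. I'd expect blurred groups, though I can't say how blurred for your brands, and you might abandon a useful measurement. Skipping sweep 1 as running-in would probably be worse still.

Keep that sweep, and regard the three as consecutive states of the mayonnaise. Run several fresh loadings per brand at 1 N, resting five minutes before each sweep and reaching down to about 0.01 mm/s. Average across loadings only where the sweep number matches. Then cluster on the first-sweep curves, which should separate best, and examine the second and third sweeps individually.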